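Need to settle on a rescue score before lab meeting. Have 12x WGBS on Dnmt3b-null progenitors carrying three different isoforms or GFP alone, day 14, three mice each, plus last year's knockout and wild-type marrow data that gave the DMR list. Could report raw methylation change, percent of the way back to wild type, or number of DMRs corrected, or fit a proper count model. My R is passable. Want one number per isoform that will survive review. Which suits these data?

Use percent of the way back to wild type, measured against each mouse's GFP control over your existing DMR list. It's easy to interpret, averages out the noise of 12x coverage, and uses regions chosen independently of this experiment.

Keep the DMRs that are hypomethylated in the knockout and adequately covered in all twelve samples, say at least 20 CpG observations each. Divide methylated by total counts within each DMR, then average across DMRs for each sample. The score is 100 × (isoform minus matched GFP) / (wild type minus mean GFP), with last year's wild type over the same regions. Average before dividing, because ratios for individual regions are unstable.

GFP belongs in both terms because Dnmt3b-null progenitors tend to partly remethylate in cytokine culture alone, probably through sustained DNMT3A expression. Using the old knockout would overstate either the isoform's gain or the deficit left to correct.

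Report each isoform's mean with a 95% confidence interval, show the three mice as points, and give the raw percentage point gain alongside. Assuming each mouse supplied all four arms, fit lm(meth ~ mouse + construct) to the twelve sample means, then use emmeans for Dunnett comparisons against GFP, or Tukey if isoform differences are the claim. Drop the mouse term if the donors were all different.

Reviewers are most likely to question the denominator, since last year's marrow differs from cultured progenitors in both batch and cell composition. Call the score "percent of the remaining deficit restored". All isoforms share that denominator, so it can't alter their ranking, but 100% needn't mean complete rescue in culture. Before lab meeting, compare GFP with the old knockout. If GFP has already closed most of the gap, the ratio will be noisy, so lead with raw change. Add cultured wild-type cells next time.

Counting corrected DMRs depends too heavily on thresholds and coverage to be your headline. A count model such as DSS becomes worthwhile if you want to ask whether isoforms prefer different regions.

Also check isoform protein levels and the gain at normally unmethylated regions, since you'll be asked whether the winner is simply more abundant or methylates indiscriminately.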